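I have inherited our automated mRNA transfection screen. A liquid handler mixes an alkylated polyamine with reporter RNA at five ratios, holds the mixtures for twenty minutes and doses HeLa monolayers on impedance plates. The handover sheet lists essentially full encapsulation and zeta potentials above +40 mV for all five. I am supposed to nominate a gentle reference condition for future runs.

My instinct is to nominate the leanest mixture, but neither check tells me whether it stays dispersed. It could clump, probably sinking onto the cells, and both transfect and kill more than mixtures with far more polymer. I will first size the robot's preparations by light scattering after the full hold. If the lean ones approach a micron, I will repeat them at pH 5.4, keeping composition fixed and adding buffer-only and polymer-only wells. If diameter drops and a viability stain confirms recovery, clumping is the likely culprit. My reference must be both dispersed and well tolerated.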